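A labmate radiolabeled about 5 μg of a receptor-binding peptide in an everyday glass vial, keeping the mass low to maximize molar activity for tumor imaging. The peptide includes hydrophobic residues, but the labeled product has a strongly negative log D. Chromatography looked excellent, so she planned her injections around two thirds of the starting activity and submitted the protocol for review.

Her allowance could understate the loss twofold or more. Hydrophobic patches can bind glass regardless of overall log D, leaving under a fifth recoverable while the liquid still tests pure. That figure has little replication, so she should count the emptied vial and calculate withdrawn over starting activity, corrected for decay.

I recommend silanized glass with 5, 15 and 30 μg of peptide, alongside an untreated control. She should select the mass by repeatable recovery and biodistribution together, since tumors can take up more tracer at intermediate molar activity than at the maximum.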